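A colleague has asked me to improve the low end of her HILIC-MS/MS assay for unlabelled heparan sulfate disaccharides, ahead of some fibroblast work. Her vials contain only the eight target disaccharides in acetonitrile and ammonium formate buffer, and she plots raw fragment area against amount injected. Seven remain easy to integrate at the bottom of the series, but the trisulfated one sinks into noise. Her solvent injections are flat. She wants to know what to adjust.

These curves are externally calibrated, with no internal standard in any vial. That settles where I start. When an analogue such as ΔUA,2S-GlcNCOEt,6S is spiked at a fixed level, its background can set the detection floor for the similar ΔUA,2S-GlcNAc,6S, and I would check a spike-only blank before touching the source. Here there is no spike to contribute anything, and her solvent injections are already the appropriate blanks.

So the ordinary explanation is the one to pursue: the trisulfated disaccharide readily loses sulfate and spreads its signal over adducts. I will take a full scan of a mid-level standard and look at its retention time for sulfate-loss ions and sodium adducts. If sulfate loss dominates, I will soften the source conditions. If adducts dominate, I will make fresh mobile phase in low-sodium containers and reconsider the precursor ion. Comparing vial materials will tell me whether adsorption contributes.

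Then I will rerun her curve and confirm the lowest usable level with replicates. Matrix suppression will need its own check once the fibroblast digests arrive.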